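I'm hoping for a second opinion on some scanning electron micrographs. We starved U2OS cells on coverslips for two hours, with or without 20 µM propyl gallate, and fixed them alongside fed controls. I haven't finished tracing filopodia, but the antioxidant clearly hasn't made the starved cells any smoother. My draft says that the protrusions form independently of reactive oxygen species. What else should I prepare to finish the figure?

Images like yours can arise when an antioxidant makes more of the active signal. Starved cells probably release superoxide, and propyl gallate, behaving like superoxide dismutase, converts it to H₂O₂ that enters cells and promotes filopodia. This happens before fixation, whichever microscope you use, so hold that sentence.

The essential new coverslip is one starved with 60 µg/mL catalase to remove external H₂O₂. Prepare it alongside your original groups, and add starvation with catalase plus propyl gallate, complete medium with propyl gallate, and complete medium with 0.2 mM H₂O₂. Match the ethanol, treat for two hours, and process everything together. Count filopodia blind and record lengths separately.

For each independent preparation, divide the drop in mean count caused by catalase by the rise caused by starvation. If that fraction is large and peroxide induces filopodia in fed cells, write that the data support H₂O₂ mediation. Any propyl gallate excess that catalase erases strengthens your case. Describe the dismutase mechanism as tentative, though, because propyl gallate oxidizing in medium could also yield peroxide.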